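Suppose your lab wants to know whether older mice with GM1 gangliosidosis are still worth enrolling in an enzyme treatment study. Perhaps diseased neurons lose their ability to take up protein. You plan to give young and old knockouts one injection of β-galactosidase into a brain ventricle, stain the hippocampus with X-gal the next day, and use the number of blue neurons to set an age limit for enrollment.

Your age limit will depend heavily on when you take those brains. On the next day, even young animals will show color mainly along vessels. You might exclude treatable mice simply because you looked before their neurons turned blue, which takes about 48 hours.

Why does intuition fail? Fluid turnover, uptake in a dish and spread through whole brain are all quick, but none measures buildup within neurons. Slow movement through tissue might explain the lag, although that is unproven.

So compare the ages at 48 hours, and again at three to four days. Our knowledge of this timing is sketchy, and the second harvest lets you check whether older brains are merely slower. Waiting is probably cheap. Activity remaining equals 2^(−t/H), and borrowing the nine-day half-life from fibroblasts, you lose only about a quarter in four days.

Count neurons separately from vessels, with wild-type and untreated knockout controls at each age. And when you see blue vessels beside empty neurons, sample later before you call any animal too old.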